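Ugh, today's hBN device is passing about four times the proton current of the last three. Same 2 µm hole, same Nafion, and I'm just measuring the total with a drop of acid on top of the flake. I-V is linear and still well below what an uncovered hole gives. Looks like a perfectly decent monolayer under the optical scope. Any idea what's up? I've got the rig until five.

My best bet is a small tear or pinhole over the hole. A little exposed Nafion can give a linear I-V well below the uncovered value, and you wouldn't see it optically. Next come leakage under a flake edge or around the chip, then wrinkles or strain, which can raise the real proton current.

First, spend half an hour remeasuring an earlier device with today's acid and electrodes. If that's high too, check concentration, humidity, temperature and amplifier gain. Otherwise, rinse and dry the top of today's chip and apply a smaller drop, well clear of the chip edges. If the current falls into line, it was probably bypassing the hole. A current that climbs after wetting suggests acid creeping under the flake.

If it stays high, save repeat sweeps within about ±100 mV before five, then rinse it and get AFM over and around the hole. That can reveal tears and wrinkles, though atomic pinholes will escape it. A tear or lifted edge means a new device. If it looks intact, trace any wrinkles running from the hole onto the support. They can feed in protons from beyond the rim, probably through water beneath them, though you'd need a local current map to tell whether they add much.

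Check the earlier flakes' thickness by Raman or AFM too. hBN layers are hard to count optically and bilayers conduct much less, so today's could be your only monolayer. Keep its result separate until you know.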